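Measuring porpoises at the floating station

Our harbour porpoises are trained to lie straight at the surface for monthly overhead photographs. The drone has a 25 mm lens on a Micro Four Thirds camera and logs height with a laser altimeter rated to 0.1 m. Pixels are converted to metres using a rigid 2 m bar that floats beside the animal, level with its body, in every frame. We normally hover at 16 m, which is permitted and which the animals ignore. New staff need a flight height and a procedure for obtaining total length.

Low flights cost precision when the altimeter supplies the image scale. Tilt and poor returns from water can produce height errors of a few tenths of a metre, which become length errors of about 2% at 16 m. Here the scale comes from a bar in the same frame and at the same level as the porpoise. Height cancels out of the calculation, so keep flying at 16 m.

1. Check the distance between the bar's end marks with a tape. Any percentage error in this reference passes into every length.
2. Calibrate the lens and apply the distortion correction, because the bar and the animal occupy different parts of the picture.
3. Hover at 16 m with the camera pointing straight down and both objects near the centre. This keeps their scales equal and puts plenty of pixels across each. Climbing would sacrifice detail without removing any scaling error.
4. Take photographs on several separate hovers, letting the porpoise settle again between them. Consecutive frames share the same posture and would understate the variation.
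5. Keep frames in which the body is straight, the bar is level with it, and the snout, fluke notch and both end marks are clear. Bending shortens the apparent length, and a difference in level changes the scale.
6. Mark both objects and calculate length as 2 m × animal pixels / bar pixels. For example, an animal spanning 600 pixels beside a bar spanning 800 would be 1.50 m long. The laser log serves only as a flight record.
7. Average the hovers and report their standard deviation, so that monthly changes can be judged against measurement noise. Mark some frames again to see how much of that noise comes from the observer.
8. Occasionally measure a second floating object of known length in the same way, which checks the whole procedure for bias.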